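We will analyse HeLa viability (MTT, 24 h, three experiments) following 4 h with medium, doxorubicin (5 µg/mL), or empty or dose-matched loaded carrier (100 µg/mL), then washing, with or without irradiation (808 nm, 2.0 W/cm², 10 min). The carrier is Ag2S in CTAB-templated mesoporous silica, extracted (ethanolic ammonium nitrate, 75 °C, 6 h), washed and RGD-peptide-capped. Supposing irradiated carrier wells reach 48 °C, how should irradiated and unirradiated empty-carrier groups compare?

Both empty-carrier groups receive the same particles and washes, so the question is whether anything besides heating could separate them or mask a difference. Residual CTAB is the main candidate. It damages membranes, and its effect would not necessarily cancel, since warming could release more. However, hot ethanolic ammonium nitrate removes the template efficiently by ion exchange, and the subsequent washing and capping remove more. Substantial killing would need roughly micromolar free surfactant, meaning readily releasable residue approaching a percent of the carrier mass. That is unlikely after this treatment, particularly with exposure limited to four hours. Comparing unirradiated carrier with medium would reveal any important baseline toxicity.

The irradiated wells also receive light, but cells and medium absorb weakly at 808 nm. Warming without particles should be only a few degrees, well short of 48 °C, and the irradiated medium group measures its effect. Particles could also add absorbance or alter formazan handling in the MTT assay, but washing leaves a small, similar load in both groups, unlikely to conceal a large loss of viability.

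The heating itself is substantial. By the usual rough thermal-dose rule, each minute at 48 °C is equivalent to about half an hour at 43 °C. Even if the wells spend only the last few minutes near that temperature, the dose should injure or kill many HeLa cells, and 24 hours allows much of that damage to appear.

Unirradiated empty-carrier wells should therefore stay close to the medium control, at roughly 90% viability or better, while irradiated wells should be markedly lower, plausibly around half or less depending on the time spent near 48 °C. The difference can reasonably be attributed to carrier-mediated photothermal damage. The irradiated empty carrier is then the appropriate baseline for judging what loaded doxorubicin adds.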